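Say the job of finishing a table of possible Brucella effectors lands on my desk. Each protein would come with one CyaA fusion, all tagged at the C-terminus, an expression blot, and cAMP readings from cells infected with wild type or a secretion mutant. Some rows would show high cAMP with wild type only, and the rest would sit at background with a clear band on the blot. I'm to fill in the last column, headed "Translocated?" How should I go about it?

The high rows are easy. They exceed background and fall in the mutant, so I can enter them as secretion-dependent delivery without building anything.

It's tempting to write "no" beside the others, given those clear bands. But a band shows only that the bacteria make the fusion. A C-terminal CyaA suits some real Brucella effectors and lowers the signal from others, and these proteins have had only that one placement. For now, each gets "inconclusive."

To resolve them, I'll move CyaA to the N-terminus in the same backbone, put the new plasmids into wild type and the mutant, and confirm expression. Then I'll assay old and new fusions together, with uninfected cells, CyaA alone and a known substrate. If either version gives cAMP above background that clearly falls in the mutant, that row becomes a yes.

Where both stay flat and the controls behave, I'll look for scarce or clipped protein and test bacterial lysates for calmodulin-stimulated cyclase activity. Faulty fusions get repaired and retested. Only rows with two intact, active fusions will get "not detected," with the time point beside it.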